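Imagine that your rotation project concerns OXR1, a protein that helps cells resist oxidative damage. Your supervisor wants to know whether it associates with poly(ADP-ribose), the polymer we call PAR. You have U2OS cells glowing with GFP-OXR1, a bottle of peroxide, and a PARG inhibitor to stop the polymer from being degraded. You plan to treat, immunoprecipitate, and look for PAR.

Now, who makes that PAR? The same cells you just filled with a protective protein. They may hardly make any, and your inhibitor only saves what gets made. Excess CHD6 causes exactly this problem. For OXR1, you have to find out, so begin by comparing total PAR induction against GFP-only cells. If it holds up, carry on. If it collapses, put biotin-PAR on streptavidin beads, fish in your extract, and blot the catch for GFP. Include biotin-only beads, GFP alone and a known binder. You now control how much polymer the protein meets.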